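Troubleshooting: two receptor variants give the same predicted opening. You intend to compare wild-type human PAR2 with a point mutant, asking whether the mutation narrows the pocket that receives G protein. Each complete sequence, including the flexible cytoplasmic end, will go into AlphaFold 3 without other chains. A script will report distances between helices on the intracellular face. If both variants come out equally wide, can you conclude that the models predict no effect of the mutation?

Not from the script alone, because a distance between helices does not reveal whether something lies between them. With the related receptor human PAR1, modeled alone, AlphaFold 3 often tucks the disordered C-terminal tail into this pocket. Whether that carries over to PAR2 is unsettled. If it does, your equal widths could describe two occupied pockets and tell you little about the empty ones.

Diagnosis: Open about 25 models of each variant with all residues displayed, and count the models whose tail enters the pocket. If there are none, leave the sequences alone, go to step 5, and look again in that larger set.

If any tails enter, try the following first.

1. Find helix 8, the short helix just beyond the last membrane-spanning segment, and end the input sequence after it. Locate it in your own models, since the PAR1 endpoint of residue 390 belongs to a different sequence.

2. Rerun the original seeds. Removing the tail in a structure editor will not do, as the remaining atoms stay put and the script returns identical numbers. Make sure that helix 8 still forms, and that moving the cut by a few residues gives much the same answer.

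3. Plot the widths from the complete and shortened inputs for each variant, using the same alpha-carbon pairs across the PAR2 pocket throughout. Compare the spread and the share of narrow models as well as the center.

4. If either variant's distribution moves, give both the same cut. Report the change, and state that the shortened models omit any contacts the real tail makes. If neither moves, and that remains true at full size, you can use either input.

5. Expand to 100 models per variant, using 20 seeds of five models each. Do not read the narrow fraction as the time the receptor spends closed. Compare wild type and mutant in this set, and take the resulting hypothesis to a G protein coupling assay.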